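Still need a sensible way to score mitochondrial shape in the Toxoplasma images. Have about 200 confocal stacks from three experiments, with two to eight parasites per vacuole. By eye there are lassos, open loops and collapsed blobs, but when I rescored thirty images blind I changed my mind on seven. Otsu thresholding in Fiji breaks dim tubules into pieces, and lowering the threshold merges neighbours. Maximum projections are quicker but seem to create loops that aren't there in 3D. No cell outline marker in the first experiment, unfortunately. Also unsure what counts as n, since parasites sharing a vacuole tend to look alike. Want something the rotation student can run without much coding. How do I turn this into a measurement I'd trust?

I'd replace the three categories with one continuous 3D measure of compactness, calculated per vacuole. That avoids separating neighbouring parasites and needs no outline marker, so all three experiments remain usable. Start with mitochondrial surface area divided by volume, which should fall as tubules collapse into blobs and is less sensitive to small breaks than loop or fragment counts.

For segmentation, use ilastik pixel classification, which needs no coding and uses local texture as well as brightness. Train it on about ten stacks spanning experiments and conditions, labelling dim tubules and the gaps between neighbours. Then freeze the classifier and batch process everything. In Fiji, the student can crop each vacuole, threshold the probability map at 0.5, remove specks and measure with MorphoLibJ's Analyze Regions 3D, summing surface and volume across pieces. Check that voxel sizes survive export, as lost calibration silently spoils these measurements.

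Validate on about thirty stacks not used for training. Inspect overlays slice by slice, check that obvious lassos and blobs separate, and confirm that the score doesn't track brightness among controls. This measure won't reliably distinguish lassos from open loops, and your axial resolution may not either. You're right to distrust projections for that.

Your n is three independent experiments. Average the vacuoles within each condition and experiment, compare those means paired by experiment, and plot individual vacuoles behind them. Record parasites per vacuole and check the effect within size classes, since slower growth could masquerade as a shape change.

If segmentation remains unreliable, have two people score blinded stacks as extended, collapsed or ambiguous against a reference gallery, and report their agreement. Look at your seven disagreements first: if most were lasso versus open loop, merging those classes may solve most of the problem today.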